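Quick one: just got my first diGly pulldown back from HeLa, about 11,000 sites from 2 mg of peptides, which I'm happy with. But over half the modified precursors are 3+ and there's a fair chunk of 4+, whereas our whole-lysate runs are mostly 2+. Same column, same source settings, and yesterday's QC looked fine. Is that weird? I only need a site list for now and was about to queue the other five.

That's normal for diGly peptides, so queue the other five. Trypsin doesn't cut at the modified lysine, which makes the peptides longer, and the remnant adds its own free amine. Both push them towards 3+ and 4+, and 11,000 sites from 2 mg is a healthy result.

Just check that acquisition and search both include charges up to 5+ or 6+, and allow at least two missed cleavages, preferably three, since the modified lysine usually counts as one. Keep the method the same across all six.

For the site list, filter at a localisation probability of 0.75 or better and drop assignments to a peptide's C-terminal lysine, unless it is also the end of the protein.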